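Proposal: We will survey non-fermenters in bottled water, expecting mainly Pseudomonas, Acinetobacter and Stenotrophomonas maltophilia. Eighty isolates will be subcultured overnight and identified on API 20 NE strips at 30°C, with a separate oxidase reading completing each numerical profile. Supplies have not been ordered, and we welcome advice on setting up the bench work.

Review: Each name will depend partly on a reagent specified only by its generic title. Products sold under one title can differ in ways that get credited to the biology. In immunology, some preparations of alpha-1-antitrypsin make blood cells release an anti-inflammatory activity while others barely do, probably because of a reactive thiol.

Your equivalent is oxidase. Some S. maltophilia isolates read positive with one product and negative with another, for unknown reasons, and in MicroScan that entry alone can yield a different non-fermenter. I suspect that API could undercount the species too.

Please order from two manufacturers. Test both products on standard controls and about ten confirmed S. maltophilia, preferring the one that reads these negative while detecting the positive control. Confirm suspect positives with the other product, and look up disputed profiles both ways to see whether the name changes.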